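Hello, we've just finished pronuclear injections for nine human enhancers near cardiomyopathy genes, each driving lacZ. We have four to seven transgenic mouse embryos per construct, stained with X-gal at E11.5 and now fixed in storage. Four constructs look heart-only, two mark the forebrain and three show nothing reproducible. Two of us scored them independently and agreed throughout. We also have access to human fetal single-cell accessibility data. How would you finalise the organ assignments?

I would section before finalising any liver call. Two observers can agree and both miss staining there, probably because the liver is already coloured by blood and sits just beneath the heart. Nobody has a dependable miss rate, so your own slides will have to settle it.

First, photograph the embryos and revisit the liver as a separate organ. You will need those pictures later to show that processing preserved the stain.

With only nine constructs, cover them all, beginning with the four that look heart-only. Your accessibility data can order the rest. For each enhancer, pick the strongest overlapping peak, depth-normalise it, log-transform it and z-score across cell types. Bring forward any that rank highest in liver cells or liver erythroblasts. Don't assign activity that way, since the prediction is modest and your human tissue is probably developmentally older.

Next, speak to your histologist, because routine processing uses xylene and that can dissolve your signal. Ask for this schedule from 70% ethanol, at 20 minutes a bath: 80% ethanol, 95% ethanol, 100% ethanol three times, and then 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. I'd avoid xylene in the dewaxing and mountant too. Send a nontransgenic embryo along for comparison.

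Have them cut at 5 µm through heart and liver together. Look for blue in bright field with no counterstain, and use haematoxylin and eosin to get your bearings. You want product inside liver cells on a minimum of two sections. Remember the round, dark erythroblasts in the sinusoids, as hepatocytes may be blank. If a formerly blue heart has faded, a blank liver tells you nothing.

Because your insertions are random, follow up any new domain in further embryos and call it only when three independent ones agree. Give positive/scorable numbers, say how each was examined, and write "not detected in whole mount" for negative livers you haven't cut. Your forebrain calls can rest on the intact embryos.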